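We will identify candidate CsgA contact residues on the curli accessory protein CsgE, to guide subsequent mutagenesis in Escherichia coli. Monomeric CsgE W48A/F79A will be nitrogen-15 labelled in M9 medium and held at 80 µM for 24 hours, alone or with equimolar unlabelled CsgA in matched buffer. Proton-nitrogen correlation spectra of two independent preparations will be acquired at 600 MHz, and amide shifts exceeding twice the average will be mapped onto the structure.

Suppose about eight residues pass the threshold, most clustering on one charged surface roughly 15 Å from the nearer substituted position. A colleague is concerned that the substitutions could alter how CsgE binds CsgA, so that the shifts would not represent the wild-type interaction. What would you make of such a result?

Your colleague's concern would matter if the substitutions created a new binding site or reorganised the existing one. Two alanine replacements mainly remove local contacts, and remodelling a charged surface 15 Å away would take a substantial structural change, which is unlikely in a well-folded variant. More plausibly, you could miss contacts involving W48, F79 or the oligomer. That would leave the map incomplete without making the observed patch wrong.

I would also ask what you would see without binding. A cutoff of twice the average can select a handful of residues from noise alone, so the count of eight means little. Noise would not cluster on one surface in two preparations, however. Small pH or salt differences could, but matched buffer makes that unlikely, especially if the shifts clearly exceed those between your CsgE-only samples and do not simply track histidines.

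Finally, CsgA can aggregate over 24 hours, although equimolar CsgE should slow this. Aggregation would mostly shrink the shifts or remove signal from CsgE bound to large particles, rather than create a localised patch. Peak intensities will help show whether that happened.

I would take the cluster as a credible candidate CsgA-binding surface and proceed with mutagenesis. Amide shifts report changes in local environment, so some may be indirect, and I would prioritise exposed residues within the cluster over isolated hits. Make alanine and charge-reversal substitutions in otherwise wild-type CsgE, confirm expression, and test curli production and inhibition of CsgA aggregation. That also tests your colleague's concern directly.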